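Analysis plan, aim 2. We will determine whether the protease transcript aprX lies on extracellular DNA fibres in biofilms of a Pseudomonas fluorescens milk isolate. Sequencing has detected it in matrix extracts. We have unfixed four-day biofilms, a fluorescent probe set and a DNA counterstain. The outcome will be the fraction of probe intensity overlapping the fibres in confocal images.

Before hybridising, we will partly digest parallel biofilms with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Matrix DNA can shield bound RNA from probes, so untreated fibres could score falsely negative. Overlap will be calculated at the lowest dose giving clear signal on continuous fibres, against identically digested scrambled-probe controls. The zero dose will document structure. Because this range comes from P. aeruginosa and may not transfer, our own titration will set the dose, which will then stay fixed across comparisons.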